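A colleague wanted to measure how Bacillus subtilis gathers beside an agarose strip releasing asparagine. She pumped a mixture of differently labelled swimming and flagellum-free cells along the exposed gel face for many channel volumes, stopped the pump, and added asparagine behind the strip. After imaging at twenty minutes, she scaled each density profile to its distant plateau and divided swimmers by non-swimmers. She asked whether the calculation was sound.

It is sound here. Non-swimmers make a poor reference when suspension is simply added around a set gel, probably because a stagnant, cell-free layer remains that only swimmers cross quickly. The reference then drops almost to zero beside the source, and swimming, non-responding cells must replace it. Her suspension, however, swept the gel face for many channel volumes, replacing the original liquid and delivering both strains there. Nothing in that procedure calls for a different baseline. She can keep her normalized ratio and read values above one as local enrichment of swimmers.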